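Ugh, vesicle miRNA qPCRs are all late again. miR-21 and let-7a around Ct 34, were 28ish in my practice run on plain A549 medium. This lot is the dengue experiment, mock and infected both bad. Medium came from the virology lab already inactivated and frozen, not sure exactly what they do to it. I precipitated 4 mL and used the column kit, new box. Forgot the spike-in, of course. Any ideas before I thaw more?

My best bet is the inactivation or handling, since mock and infected both suffered and your practice medium skipped those steps. Six cycles is roughly 60-fold, so ask the virology lab exactly what they did before thawing more.

- Lysis buffer or detergent would destroy vesicles before precipitation, so extract total RNA directly or request medium treated by another approved method. Fixative needs a crosslink reversal extraction, while heat or UV can also reduce signal.
- The new kit may be the culprit. Check that ethanol went into the wash buffers and that you followed the small RNA protocol.
- The medium may simply contain less. Ask about cell number, collection time and serum, because ordinary FBS contributes both miRNAs and could have flattered your practice run.
- Precipitant carryover can inhibit the reaction, so drain pellets thoroughly.

First, rerun your practice RNA beside a bad sample, neat and diluted 1:5. If the practice RNA is now late, suspect the RT or qPCR reagents. If dilution costs much less than 2.3 cycles, you have inhibition.

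Next, extract plain A549 medium with the new box, with and without their inactivation, adding spike-in after lysis. If only the treated half is late, it's their process, and if both are, suspect the kit. Tape the spike-in reminder to the lysis bottle.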